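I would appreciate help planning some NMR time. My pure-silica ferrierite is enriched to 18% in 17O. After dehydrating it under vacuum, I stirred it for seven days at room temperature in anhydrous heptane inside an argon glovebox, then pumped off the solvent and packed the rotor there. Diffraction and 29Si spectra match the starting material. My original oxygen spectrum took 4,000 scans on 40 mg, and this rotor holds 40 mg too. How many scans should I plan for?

Plan on the same 4,000 scans. A week of stirring would be a concern in liquid water, which can replace roughly 10–50% of the oxygen in a pure-silica zeolite with little change in diffraction or 29Si spectra. Your dehydrated powder was in anhydrous heptane under argon. Heptane contains no oxygen, so there was no reservoir of unlabelled oxygen to dilute the label, and you can continue to use 18% as the enrichment.

Set up the measurement in the usual way.

1. Confirm that the 40 mg is zeolite, since retained solvent would add weight without adding oxygen signal.
2. Use the same probe, field, spinning rate and short pulse as before, and tune the probe on the new sample.
3. Check that the recycle delay is still adequate, as you would for any repacked, treated sample.
4. Acquire the spectrum and normalise by mass and scan count for comparison.

Your diffraction and silicon data already answer the question of structural damage. You need no extra retention test or allowance for lost label.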